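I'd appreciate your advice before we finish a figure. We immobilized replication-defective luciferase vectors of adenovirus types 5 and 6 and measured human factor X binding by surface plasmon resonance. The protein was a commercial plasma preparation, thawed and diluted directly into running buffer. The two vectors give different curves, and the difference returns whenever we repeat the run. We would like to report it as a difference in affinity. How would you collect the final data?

Repeat the measurement after inactivating any factor Xa in your stock. Plasma preparations can harbor traces of this protease, and it interferes with only some adenovirus types. One tube can therefore produce a consistent but false difference.

1. Bring the factor X for both vectors to 125 µM GGACK, an irreversible Xa inhibitor, and keep it on ice for 30 minutes. Prepare a mock-treated portion too.
2. Dialyze each portion and each vector separately at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. Recheck protein concentration and verify inhibition with a chromogenic substrate.
3. Make new, lightly loaded surfaces, since the old ones may be permanently damaged.
4. Run at least four concentrations spanning each KD, repeating one, at 50 µL/min. Subtract references and blanks, and accept KD = koff/kon only from good global 1:1 fits.

Support for this precaution is anecdotal, so I cannot predict whether your gap will shrink, grow or remain. Running the mock-treated portion on its own fresh surfaces will show you.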